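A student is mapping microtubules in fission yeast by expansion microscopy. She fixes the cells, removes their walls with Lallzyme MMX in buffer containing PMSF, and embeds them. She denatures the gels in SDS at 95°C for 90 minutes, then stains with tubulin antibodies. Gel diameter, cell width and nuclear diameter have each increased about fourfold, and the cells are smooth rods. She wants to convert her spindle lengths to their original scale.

**1. When can PMSF during wall digestion spoil expansion?**

The risk arises when homogenization is kept very mild to preserve a fluorescent protein, for example with 3 U/ml measured proteinase K activity for 30 minutes. Lallzyme's weak protease activity then appears to do part of the work. Blocking it can leave cells small or distorted inside a swollen gel. The evidence is limited, and the mechanism is inferred.

**2. Does her preparation depend on that activity?**

No. She homogenizes with hot SDS, which unfolds and separates proteins without help from a protease. Her antibodies supply the signal afterward, so she has no native fluorescence to spare. The agreement between gel, cell and nuclear expansion confirms that the cells followed the gel. She can keep the PMSF.

**3. How should she calculate spindle length?**

She should use the ordinary conversion. The expansion factor is expanded cell width divided by unexpanded cell width, and original length is measured length divided by that factor. At fourfold expansion, a 20 µm spindle was 5 µm long.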